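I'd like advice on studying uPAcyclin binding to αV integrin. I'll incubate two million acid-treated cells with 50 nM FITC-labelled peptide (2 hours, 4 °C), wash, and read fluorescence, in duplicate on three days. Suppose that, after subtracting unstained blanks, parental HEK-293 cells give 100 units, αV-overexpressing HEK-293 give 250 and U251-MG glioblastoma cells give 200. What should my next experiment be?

Let's put the amounts on the board first. Assuming a volume of 200 µL, 50 nM gives us 10 pmol of peptide. At a rough 100,000 αV integrins per cell, two million cells carry about 0.3 pmol of receptor. Could we run out of ligand? We have about a thirtyfold excess, and even several times more receptor would leave most peptide free, so depletion should not distort the comparison.

Next we compare the rates. With a rough association constant of 100,000 per molar per second, binding at 50 nM takes minutes. Even if it is tenfold slower in the cold, two hours is adequate, and 4 °C largely prevents internalisation. Washing could remove a weakly bound peptide within seconds, but we have signal left, so short, consistent, cold washes should preserve the ranking.

That leaves the question of what the retained signal is attached to. Unstained blanks remove autofluorescence, but they do not remove peptide stuck to membranes or other proteins. Retaining just 1% of our input gives 0.1 pmol, comparable to the receptor pool, so this background could be appreciable. The extra 150 units in the overexpressing cells favour αV-dependent binding because the cell background is matched. We cannot yet say how much of the parental 100 or the U251-MG 200 is specific, particularly as both lines express their own αV.

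Our next experiment should be competition in all three lines. We keep 50 nM FITC-peptide and add either a hundredfold excess of unlabelled uPAcyclin (5 µM) or the same amount of scrambled peptide, in buffer containing divalent cations. We expect only uPAcyclin to lower the signal, with a larger displaceable component in overexpressing than in parental cells. We can then titrate the competitor for apparent affinity and use αV knockdown to assign the U251-MG binding to that integrin.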